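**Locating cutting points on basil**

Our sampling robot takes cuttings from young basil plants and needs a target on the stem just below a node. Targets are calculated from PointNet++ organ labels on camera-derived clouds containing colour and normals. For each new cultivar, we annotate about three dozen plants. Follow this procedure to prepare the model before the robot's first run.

1. Test training jitter far beyond camera error, using standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 times plant height. Realistic noise may leave stems, and hence targets, undetected, while shape-destroying noise can gain around 15 F1 points on stems.
2. Redraw unclipped Gaussian noise for every training coordinate at each load. Preserve the original colours and normals, since the network probably relies on them instead.
3. Pick from the plateau in validation stem F1, searching higher if necessary, because appearance is a poor guide.
4. Verify on clean scans of new basil plants, as the supporting evidence is slim.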